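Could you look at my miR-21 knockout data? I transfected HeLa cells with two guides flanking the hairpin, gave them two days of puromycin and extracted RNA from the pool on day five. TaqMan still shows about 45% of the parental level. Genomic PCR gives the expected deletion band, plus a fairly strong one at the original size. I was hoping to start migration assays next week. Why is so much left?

Most likely you have a mixed pool in which many alleles still carry the hairpin. That fits the strong original-size band, especially as PCR favours the shorter deletion product. HeLa has extra copies of many loci, and single cuts or inversions also give an original-size band. Mature miR-21 is stable, so some of your day-five signal is probably carryover too.

- Repeat the TaqMan at days 10 to 14. A further fall indicates carryover, while a plateau points to functional alleles.
- Meanwhile, Sanger sequence the original-size band. Clean wild-type sequence at one cut site identifies a weak guide, which you should replace. If both cut, repeat the transfection, ideally with Cas9 ribonucleoprotein. Check that your puromycin kills all untransfected cells within two days.
- Start cloning now, with two or three 96-well plates at about 0.5 cells per well. Keep clones that have the deletion, lack a product with a primer inside the deleted region, and give background TaqMan signal.

I would postpone the definitive migration assays for four to six weeks, then compare three knockout clones with several control clones, since HeLa clones vary considerably. Check VMP1 expression too, because it overlaps the miR-21 locus.

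If you need preliminary results next week, use an LNA inhibitor in parental cells, counting cells in parallel so that slower growth isn't mistaken for slower migration.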